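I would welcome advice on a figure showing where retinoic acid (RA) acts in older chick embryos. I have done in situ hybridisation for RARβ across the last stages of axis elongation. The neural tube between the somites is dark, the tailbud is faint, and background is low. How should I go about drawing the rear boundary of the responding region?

Such patterns arise from both RA exposure and each tissue's ability to express the chosen target. The late tailbud expresses RARβ weakly despite active signalling, so your boundary could mislead, however dark the trunk. Map it with Crabp2, which has DR1/DR2 response elements instead of DR5. First culture stage HH19-22 tailbuds for 24 hours with vehicle or 5 µM RAR and RXR antagonists, then develop their stains together. Trust the Crabp2 domains that fade with blockade. This local check matters because the supporting evidence is qualitative and limited.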